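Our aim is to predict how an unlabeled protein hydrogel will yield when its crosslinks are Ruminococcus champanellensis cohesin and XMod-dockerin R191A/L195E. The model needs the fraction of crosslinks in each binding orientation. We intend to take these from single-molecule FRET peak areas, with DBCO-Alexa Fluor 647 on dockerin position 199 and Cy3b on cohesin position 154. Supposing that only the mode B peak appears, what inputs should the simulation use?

Setting mode A to zero would omit the strongest crosslinks. The acceptor label disfavors this orientation in R191A/L195E, whereas it makes up around two thirds of dye-free pulling events. That share is unproven at equilibrium.

We will therefore pull the mutant with and without label at 400 nm/s, beside wild type, approximating the gel's buffer and binding time. Among traces showing ddFLN4 marker unfolding on both site-specifically tethered partners, mode A comprises high-force ruptures plus low-force ruptures after XMod unfolding. The paired samples will reveal the label's effect, and the unlabeled fractions will be the simulation's starting inputs.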